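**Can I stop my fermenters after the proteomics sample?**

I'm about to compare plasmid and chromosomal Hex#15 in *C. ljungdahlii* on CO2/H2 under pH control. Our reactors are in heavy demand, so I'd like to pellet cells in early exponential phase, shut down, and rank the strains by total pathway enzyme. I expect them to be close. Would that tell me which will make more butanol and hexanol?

**Best answer:** No, you could get a tie between very unequal producers. Enzyme levels later fall in the plasmid strain, despite selection, and rise in the chromosomal strain, leaving them nearly threefold apart.

Run triplicates under the same gas, pH and antibiotic exposure, as long as both strains are resistant. Take your early pellet, then another as each culture enters stationary phase. With conditions matched, expect roughly five to eight times more product from the chromosomal strain. Keep the reactors until the alcohols plateau, and rank by final titer.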